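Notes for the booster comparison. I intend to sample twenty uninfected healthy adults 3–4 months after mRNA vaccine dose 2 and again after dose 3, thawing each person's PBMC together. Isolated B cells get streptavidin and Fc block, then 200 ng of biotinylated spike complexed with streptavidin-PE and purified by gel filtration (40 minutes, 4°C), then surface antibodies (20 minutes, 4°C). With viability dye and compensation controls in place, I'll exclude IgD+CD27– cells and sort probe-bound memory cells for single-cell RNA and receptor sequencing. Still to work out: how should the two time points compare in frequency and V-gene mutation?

A third dose recalls spike-specific memory cells, expanding existing clones and sending some through further germinal-centre selection. The question is whether this stain would distort that change.

With a single probe colour, cells recognising PE or streptavidin can be counted as spike-specific. Unlabelled streptavidin competes away the latter, and excluding naive cells removes many incidental binders, but PE-reactive memory cells remain. They would have to make up much of the gate to conceal the response. As rough estimates, such background is a few hundredths of a percent of memory cells, against several tenths or more for spike after vaccination. It should also be similar in each person's paired samples, so it would slightly compress the differences without reversing them.

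Timing could matter if the booster sample were taken within a week or two, when plasmablasts and recently activated cells abound. At 3–4 months after each dose, both samples mainly represent established memory.

Spike-binding memory cells should therefore be more frequent after dose 3, by roughly 1.5- to 3-fold, with modestly higher V-gene mutation, on the order of a few extra nucleotide changes per heavy chain. The distributions will overlap substantially, since maturation continues for months after dose 2 and boosting also recruits less-mutated clones. The plan should show this as it stands.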